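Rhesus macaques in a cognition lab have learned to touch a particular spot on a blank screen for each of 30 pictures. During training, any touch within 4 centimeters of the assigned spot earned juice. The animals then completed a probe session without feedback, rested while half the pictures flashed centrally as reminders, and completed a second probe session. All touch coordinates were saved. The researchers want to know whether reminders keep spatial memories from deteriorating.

The 4-centimeter reward window is the telling detail, because a monkey that always touches 3 centimeters off has no reason to change.

Write its first probe touch as the vector P1 = T + b, with target T and learned offset b. Its second is P2 = T + b + d, where d is the intervening change. A central picture gives no location, so it presumably preserves T + b by keeping d small.

The conventional forgetting score is |b + d| − |b|. For a small sideways change, this is approximately |d|²/(2|b|), so 1 centimeter of movement on a 3-centimeter offset registers as under 2 millimeters. Adjusting for |b| cannot recover direction. However, P2 − P1 = d, which gives the score we need:

drift = sqrt((x2 − x1)² + (y2 − y1)²).

Discard likely first-probe guesses, match picture sets on initial error, and calculate unreminded minus reminded mean drift per animal. Report |P2 − T| beside it for accuracy.

This reasoning comes from human memory, and its sensitivity advantage is tentative. Before comparing conditions, confirm that pooled drift is smaller than target error in most animals. Otherwise, keep target error.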